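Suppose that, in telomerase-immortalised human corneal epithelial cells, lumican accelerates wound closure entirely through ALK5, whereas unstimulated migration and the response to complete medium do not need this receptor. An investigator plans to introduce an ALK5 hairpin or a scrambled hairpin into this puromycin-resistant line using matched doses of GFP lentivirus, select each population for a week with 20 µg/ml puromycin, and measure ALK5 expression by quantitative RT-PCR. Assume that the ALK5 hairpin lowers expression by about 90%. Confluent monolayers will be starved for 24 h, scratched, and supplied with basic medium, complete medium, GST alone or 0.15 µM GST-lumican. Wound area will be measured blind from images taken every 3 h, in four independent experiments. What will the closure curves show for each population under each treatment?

Let's follow a cell through the experiment. It takes up virus, starts making hairpin and spends a week in puromycin. Because it is already resistant, it may survive even without the virus, so we cannot count on selection to enrich anything. Many untransduced survivors would preserve a lumican response. However, a 90% fall in the population's ALK5 message requires roughly nine cells in ten or more to be silenced, leaving few such escapers. GFP will show that coverage directly.

Could the virus, hairpin or drug leave our cell too stressed to migrate? It then grows to confluence and rests for a day before scratching, so acute stress should have faded while the integrated hairpin keeps working. Scrambled cells share that history, and general damage would also slow closure in complete medium, so it is unlikely to mimic a selective loss of the lumican response. A week also allows existing receptor to turn over.

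We therefore expect scrambled cells to close quickly in complete medium, faster than baseline with GST-lumican, and slowly with basic medium or GST. In ALK5-knockdown cells, the GST-lumican curve should fall onto or close to the basic-medium and GST curves, with at most a small residual acceleration. Their baseline and rapid complete-medium closure should match those of scrambled cells.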